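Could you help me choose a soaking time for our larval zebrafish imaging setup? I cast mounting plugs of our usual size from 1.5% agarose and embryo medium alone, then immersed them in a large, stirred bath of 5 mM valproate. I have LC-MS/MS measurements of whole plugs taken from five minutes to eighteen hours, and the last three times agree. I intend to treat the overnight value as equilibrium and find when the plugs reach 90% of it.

Your plugs contain only agarose and medium, so nothing in them eliminates valproate. An overnight decline is a concern in living larvae, whose uptake and clearance can change during a soak. Reports of it are inconsistent, so check for it when you measure fish. Here, diffusion simply brings the gel to equilibrium, as your last three times indicate. Go ahead and divide each reading by the overnight value, plot that fraction against time, and interpolate where it crosses 0.90. Soak future plugs of that size for at least that long.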